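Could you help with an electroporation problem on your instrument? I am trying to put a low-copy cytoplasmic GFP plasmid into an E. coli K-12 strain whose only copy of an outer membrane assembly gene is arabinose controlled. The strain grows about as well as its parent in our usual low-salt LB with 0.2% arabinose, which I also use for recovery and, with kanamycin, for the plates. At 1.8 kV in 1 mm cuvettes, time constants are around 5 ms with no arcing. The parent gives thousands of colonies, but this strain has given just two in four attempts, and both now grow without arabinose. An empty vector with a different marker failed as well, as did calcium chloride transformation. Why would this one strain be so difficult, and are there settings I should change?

Your settings are fine: 5 ms without arcing is a normal pulse, and calcium chloride failed too. Most likely, arabinose-driven expression supports growth but leaves an envelope too fragile for transformation and selection. Change the medium first, since low salt adds osmotic stress that cells may tolerate only during steady growth. The two colonies are probably escape mutants with restored expression, or parent contaminants, so check the locus by PCR and don't use them.

Alternatively, the protein may be running low before harvest, especially if the strain consumes arabinose, or a leaky envelope may let antibiotics kill cells before resistance develops.

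To distinguish these, count both strains on arabinose plates without antibiotic before washing, after washing and after pulsing. A drop identifies the damaging step, while good survival points to selection or uptake.

For the next attempt, use M9 glycerol with 0.2% arabinose and any required supplements for growth, recovery and plates, allowing two to three days for colonies. The medium may not be the cause, so run your usual LB alongside. Replenish arabinose an hour before harvesting at OD600 0.4, wash gently in 10% glycerol with arabinose, and use the cells fresh. Recover immediately in warm arabinose medium for two to three hours, avoiding SOC because glucose represses the promoter. Plate on usual and half-strength kanamycin alongside no-DNA controls. Try 1.4 to 1.6 kV only if the pulse is what kills.

If that fails, transform the parent first, then bring in the regulated allele by P1 transduction on arabinose, provided the markers are compatible. Confirm that every final clone still needs arabinose. Established clones can probably return to your usual medium.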